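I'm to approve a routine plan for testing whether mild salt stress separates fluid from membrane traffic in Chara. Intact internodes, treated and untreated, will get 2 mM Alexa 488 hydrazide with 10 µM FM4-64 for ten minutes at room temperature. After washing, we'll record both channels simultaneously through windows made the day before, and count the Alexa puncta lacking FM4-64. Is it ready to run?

Most people would worry about streaming shifting particles between channels, but simultaneous recording deals with that.

What bothers me is that two substances get only a brief time to pass through a covering. Anything held up on the way will look as though it had no part in events underneath. I'm reminded of greasy insecticides that dissolve perfectly yet seem harmless to citrus psyllids until a surfactant is added, probably because it helps them spread on and enter the waxy surface.

My covering is the cell wall, which probably retains dyes differently by charge and size. Endocytosis won't wait for both, so vesicles made while only one is plentiful will look sorted. In Chara, I should expect some four in ten Alexa puncta to lack FM4-64 without any stress. If salt also changes passage through the wall, I could mistake that for altered traffic.

So adding the dyes together isn't enough: I need them both at the membrane before uptake starts. I'll chill both groups for ten minutes, load the mixture for 45 minutes on ice, and wash ice-cold for ten. A cell imaged immediately should have no cytoplasmic puncta. After a 40-minute warm chase, I expect over 90% overlap in untreated cells, though that figure is thinly supported. I'll confirm that salted cells recover from chilling, then compare the cold-loaded groups.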